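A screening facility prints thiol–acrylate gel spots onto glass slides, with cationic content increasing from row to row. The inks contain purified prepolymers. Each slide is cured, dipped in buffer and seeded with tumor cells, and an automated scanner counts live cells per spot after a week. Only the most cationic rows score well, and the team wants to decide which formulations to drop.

Why might the ranking mislead?

Cured spots can suppress colonization despite purified inks, probably through leachable residues. Strong charge masks this, so usable neutral formulations can look like failures.

What should the team do before dropping any?

They should dialyze finished slides for several days in excess water, changed daily, and seed them alongside dipped slides, disinfecting both alike. They should then compare cationic-to-neutral density ratios.

Which outcome would show that charge is unnecessary?

The ratio would fall toward one because neutral spots gain cells. Evidence across cell types is thin, so recovery needs checking.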